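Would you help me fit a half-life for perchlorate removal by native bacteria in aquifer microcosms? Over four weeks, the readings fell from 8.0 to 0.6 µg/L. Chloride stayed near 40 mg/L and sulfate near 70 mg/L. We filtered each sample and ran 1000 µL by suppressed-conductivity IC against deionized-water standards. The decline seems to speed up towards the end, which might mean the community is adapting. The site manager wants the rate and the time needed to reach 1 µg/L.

Correct the concentrations before fitting, because the measurement itself could produce that acceleration. With such large injections, perchlorate elutes on the tail of the common anions, and the fraction lost rises as perchlorate falls. Your early points may be modestly low, while those near 1 µg/L may be 30–50% low. That shortens the apparent half-life and brings the finish date forward. Your last sample may still exceed 1 µg/L.

Not every lab sees the same effect, so test it. Spike perchlorate-free water of matching composition at 0.5, 1, 2, 5 and 10 µg/L and inject 1000 µL. Divide each response by that of an equal deionized-water standard to obtain recovery. Divide each reading by the recovery of the spike that gave a similar reading. A single factor from a high spike would leave the false curvature intact.

Then regress ln(corrected concentration) on time. If it is linear, k is minus the slope, the half-life is 0.693/k, and the time to target is ln(C₀/1 µg/L)/k. Confirm the final points by mass spectrometry before claiming adaptation or completion.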